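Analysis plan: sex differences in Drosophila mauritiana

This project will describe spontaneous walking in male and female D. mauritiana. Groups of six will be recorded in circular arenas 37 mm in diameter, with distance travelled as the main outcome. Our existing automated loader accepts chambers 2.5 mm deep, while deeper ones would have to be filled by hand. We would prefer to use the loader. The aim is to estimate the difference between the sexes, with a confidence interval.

The default internal height will be 3 mm, and the loader will be used only if its chambers pass the comparison below. Young, mated w1118 D. melanogaster in single-sex groups walk differently at 2 mm than at 3 mm. Against normal variation, the shift in females is around one and a half times that in males, so identical chambers do not ensure an unaltered sex gap. Neither our species nor 2.5 mm is covered by that knowledge, and neither will be presumed safe.

1. Before filming, we will specify the smallest change that would matter for each outcome and for the sex gap.
2. Each sex will be filmed at 2.5 mm and 3 mm in three independent runs. Age, mating status, handling, lighting and time of day will be matched, and the scale will be calibrated at each height.
3. An arena will contain one sex, genotype and treatment. Each video will supply one observation, the mean over its flies. Such means are fairly robust to swapped identities but rule out individual analyses.
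4. We will report the 3 mm band beside the wall apart from the centre, since combining them can mask changes in males' central moving time and spacing.
5. A few videos at each height will be corrected by hand to check for tracking errors. Any measures of who meets whom will also be spot-checked.
6. Straightness, central moving time and distance travelled will be compared in raw units. For each, we will estimate the height effect within each sex and the change in the female-minus-male difference.

If the confidence intervals exclude important changes, we will keep 2.5 mm, without claiming that either height leaves behaviour undisturbed. If they are wide, we will add videos. If behaviour or the sex gap changes, we will assign no cause from this comparison and will collect the main dataset at 3 mm.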